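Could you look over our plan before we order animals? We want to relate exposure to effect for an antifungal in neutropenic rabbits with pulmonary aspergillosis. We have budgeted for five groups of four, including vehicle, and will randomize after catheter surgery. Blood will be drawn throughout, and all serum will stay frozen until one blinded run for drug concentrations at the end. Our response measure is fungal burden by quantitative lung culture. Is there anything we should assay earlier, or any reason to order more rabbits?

Go ahead as planned, and run the sera together at the end, within the drug's validated storage period.

Waiting causes trouble when the response is serum galactomannan. Uninfected rabbits sometimes carry a high index that persists and looks like treatment failure, so that design needs baseline results before allocation and spare animals to replace the positives. Your response is lung culture. Background antigen in serum does not grow colonies, so it gives you no reason to screen or buy reserves.

Sample the lungs the same way in every rabbit, count the plates blind, and express burden as log CFU per gram. Confirm that the vehicle group has an established infection. Estimate individual exposure, X, with a pharmacokinetic model, then fit burden as E = E0 − Emax × X^H/(X50^H + X^H). This gives you the untreated burden E0, the greatest reduction Emax, the half-maximal exposure X50, and the slope H. A treated rabbit with heavily colonized lungs is a poor responder and stays in the fit.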